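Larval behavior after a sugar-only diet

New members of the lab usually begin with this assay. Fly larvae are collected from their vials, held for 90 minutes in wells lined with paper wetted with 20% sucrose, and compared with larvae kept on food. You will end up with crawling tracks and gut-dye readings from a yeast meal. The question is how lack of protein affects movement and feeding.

The readings come from larvae that have missed protein and lost water at the same time. At 200 g/L divided by 342 g/mol, the sucrose is 0.58 M, which is strong enough to make them thirsty. A large yeast meal therefore cannot explain a fast track. Step 3 matters most.

1. Run food, sucrose, and water-soaked paper groups for equal times. Both deprived groups will travel faster and straighter, so tracks alone cannot reveal what they lack.

2. Measure drinking as well as yeast intake. Both deprived groups should take more yeast, but only the sucrose group should drink extra, about twofold. Do not substitute standard food for yeast, because lost interest in sugar can hide the appetite.

3. Move sucrose larvae to plain water for 15 minutes, then track them alongside fed larvae and larvae still on sucrose. Expect roughly normal crawling. Since no protein was supplied, recovery implicates water balance, while any remainder may be nutritional. Rinse all groups briefly and identically, because soaking can itself erase the effect. Larvae starved on wet paper are not thirsty, and recover with 15 minutes of food.

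4. Test yeast intake after complete food containing 20% sucrose. Appetite needs its own control, and normal intake here links the increase to absent protein.

5. Try sucralose at similar osmolarity. Faster crawling supports an osmotic cause, but only weakly, since these larvae are also starving.

6. Keep to the scheduled exposure. Deaths begin beyond five hours on this sucrose.

7. Report movement and appetite separately. If the controls were skipped, state that speed may reflect thirst, protein hunger, or both.

These steps infer dehydration without measuring it. Hemolymph glucose also rises, and effects of sugar or hunger remain possible. Repeat the rescue before extending the conclusion to adults, other behaviors, weaker sugar, or longer deprivation.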